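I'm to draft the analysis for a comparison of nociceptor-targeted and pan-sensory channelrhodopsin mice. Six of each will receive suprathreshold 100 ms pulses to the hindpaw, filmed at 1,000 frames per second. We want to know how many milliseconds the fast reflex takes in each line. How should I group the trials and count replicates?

Two populations and only one stimulus shape make me pause, because sudden activation can conceal differences. Slow ramps can separate these lines in both typical latency and variability, conceivably by letting touch fibers inhibit nociceptive signaling. That would matter if I were describing their withdrawal behavior in general.

But my endpoint is millisecond reflex timing, for which pulses are appropriate. A sharp onset supplies the time zero that I need.

I'll keep the design and split the latency histogram at its trough, expected near 75 ms. I'll report the proportion and latency of fast and slow responses separately, then compare fast-response medians, counting six mice per line as my replicates.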